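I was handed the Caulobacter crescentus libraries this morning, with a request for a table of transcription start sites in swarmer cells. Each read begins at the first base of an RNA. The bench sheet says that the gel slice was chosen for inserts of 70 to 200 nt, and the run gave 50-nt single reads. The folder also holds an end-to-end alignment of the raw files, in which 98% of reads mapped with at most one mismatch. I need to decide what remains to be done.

First I should establish whether these reads are genomic all the way along. The slice cannot tell me, since short inserts can survive a gel and send about half the reads into the 3′ adapter. Those would fail end-to-end alignment, and I would have to trim them or match their prefixes, then count each insert length separately. But 98% of mine aligned whole and untrimmed, which leaves almost nothing to recover. I will use the existing alignment, tally the first base of each read by strand, and build the table.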